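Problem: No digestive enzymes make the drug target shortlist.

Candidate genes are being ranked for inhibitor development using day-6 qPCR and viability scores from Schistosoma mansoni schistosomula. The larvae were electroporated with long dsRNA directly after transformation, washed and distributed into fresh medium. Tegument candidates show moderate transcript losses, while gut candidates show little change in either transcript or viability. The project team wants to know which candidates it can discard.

Knockdown by long dsRNA in newly transformed schistosomula mainly reflects continued soaking, probably because the gut ingests it almost from the start. A pulse followed by washing removes next to none of a gut transcript and about half of a tegument transcript. Soaking alone generally removes over three quarters of either. This ranking may therefore reflect delivery, and the gut candidates remain untested.

1. Check whether dsRNA stayed in the medium, both in your screen and in any protocol you borrowed. Emptying a cuvette containing 30 µg into 1 ml supplies a full soak.
2. Repeat the screen without pulsing or washing. Hold about 400 larvae in 1 ml with 30 µg/ml dsRNA for six days. More is unlikely to help, and high doses are toxic, so never exceed 90 µg/ml.
3. Use Basch Medium 169 with 5% serum, since most larvae die within a week in RPMI.
4. Pilot each gene, allowing for only 40–75% knockdown outside the gut and tegument.
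5. Verify delivery locally, because the evidence is narrow and other laboratories' results are mixed. Compare soak only, pulse then soak, pulse then wash, and pulse before dsRNA addition, each against irrelevant dsRNA. The washed arm isolates the pulse. Retest for siRNA, older worms or different pulse settings.
6. Once delivery works, convert fractional knockdown k to d = −log2(1 − k). Run about 8(s/d)² + 2 independent batches, where s is the standard deviation of paired ΔCt differences, for 80% power at two-sided 5% significance.
7. Keep qPCR primers outside the dsRNA region, because template DNA can survive DNase and hide silencing.
8. Measure untargeted transcripts and protein activity, as silenced worms can look normal.

Rank candidates only after their silencing is confirmed, and mark the rest as unresolved.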